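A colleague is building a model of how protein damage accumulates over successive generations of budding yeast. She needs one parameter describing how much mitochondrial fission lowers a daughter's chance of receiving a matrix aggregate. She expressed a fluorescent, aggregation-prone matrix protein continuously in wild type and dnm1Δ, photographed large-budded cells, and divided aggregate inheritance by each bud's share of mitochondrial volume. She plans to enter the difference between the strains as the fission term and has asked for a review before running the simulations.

Measure inheritance in dnm1Δ fzo1Δ before setting this parameter, and keep dnm1Δ only as a morphology control. When fusion continues without fission, mitochondria form nets that concentrate aggregates. Mothers may then retain aggregates as well as wild type or better, so the model could acquire a fission term of zero or of the wrong sign. Dividing by volume cannot repair this, because aggregates are unevenly distributed. The double mutant lacks fission but stays tubular.

1. Delete DNM1 before FZO1, since losing fusion first causes fragmentation and mitochondrial DNA loss. Build dnm1Δ mgm1Δ in the same order. Its matrix is thought to be discontinuous, so it probes residual clustering through the matrix. Preferably integrate the reporter last.
2. Image a mitochondrial marker about every ten seconds to confirm tubules and absent fission.
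3. Use an inducible reporter, expressed for about 90 minutes. Continuous expression leaves only one or two aggregates and hides clustering.
4. Follow cells for at least 90 more minutes, recording aggregate number, mean distance from their centroid, and location in nets or tubules.
5. Score the fraction of buds receiving any aggregate in roughly 150–300 cells per strain, also comparing at matched starting counts.
6. Estimate the diffusive encounter time as t = x²/(2D), with x the aggregate spacing and D their diffusion coefficient relative to the mitochondrion. A time well beyond a cell cycle argues against diffusion alone.

Expect slower clustering and more inheritance in dnm1Δ fzo1Δ, and almost no clustering with the most inheritance in dnm1Δ mgm1Δ, although Mgm1's role in cristae complicates that comparison.

Label the measured parameter "remodeling", because both mutants also lack fusion. If the model needs fission placement, map wild-type sites from the aggregate edge (0) to the nearest tip or branch point (1) and test for uniformity. These expectations rest on one model protein in one background, so use effect sizes from her own strains.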